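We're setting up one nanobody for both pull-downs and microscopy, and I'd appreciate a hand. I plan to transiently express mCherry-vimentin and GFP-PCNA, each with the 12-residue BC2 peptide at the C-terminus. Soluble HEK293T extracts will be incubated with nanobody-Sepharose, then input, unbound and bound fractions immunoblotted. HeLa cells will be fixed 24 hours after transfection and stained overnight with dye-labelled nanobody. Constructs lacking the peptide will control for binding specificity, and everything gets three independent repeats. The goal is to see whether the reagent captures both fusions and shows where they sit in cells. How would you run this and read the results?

Both fusions carry their own fluorescent marker, so you can check the nanobody against its target in the same cell. They also have distinctive patterns: vimentin forms cytoplasmic filaments, while PCNA is nuclear and forms replication foci in S phase.

Could the peptide alter their behaviour? Twelve residues is a small addition to proteins already carrying roughly 27 kDa of fluorescent protein, and your peptide-free constructs would reveal any substantial change in pattern or soluble expression. You are also asking whether the reagent captures and locates these particular fusions, which you can judge even if their expression shifts somewhat. The tag is no reason to change the design.

For the pull-downs, incubate equal amounts of cleared extract with beads for about an hour at 4°C, wash, and elute in hot SDS sample buffer. Load matched proportions of input and unbound material, note the concentration factor of the bound fraction, and probe with anti-GFP or anti-mCherry. Much of the vimentin will pellet as filaments, so judge recovery against the soluble input. A strong bound band only with the peptide shows specific capture, and depletion from the unbound fraction shows its efficiency.

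For imaging, fix in about 4% formaldehyde, permeabilise, block and stain overnight at 4°C. A far-red dye will separate well from both fluorescent proteins. Image moderately expressing cells sequentially, with identical settings for tagged and control constructs. Nanobody signal should follow mCherry filaments and nuclear GFP, including any foci, while peptide-free cells should show only background.

If those patterns hold across your three repeats, as I would expect, you can conclude that this one nanobody specifically captures both fusions and faithfully shows where they sit in fixed cells.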